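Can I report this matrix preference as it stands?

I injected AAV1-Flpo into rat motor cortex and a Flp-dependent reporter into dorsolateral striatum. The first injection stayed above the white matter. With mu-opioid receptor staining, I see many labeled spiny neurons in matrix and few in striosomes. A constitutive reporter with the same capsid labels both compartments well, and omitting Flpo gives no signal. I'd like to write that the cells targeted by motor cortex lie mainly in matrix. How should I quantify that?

Your source injection is in cortex, and striatal spiny neurons don't project there. That makes the straightforward reading appropriate.

The concern with AAV1 arises when the counted cells could have axons at the injection site, because the virus also travels retrogradely. Had you injected the external globus pallidus, you would need to see whether your somata followed the pallidal bouton pattern or the pattern from FluoroGold placed at that site. With virus confined to motor cortex, spiny neurons have no such return route, and you can skip those extra animals.

Just outline the striosomes inside the reporter's spread and give each a neighboring matrix region of equal area. Count somata, calculate matrix/(matrix + striosome), and present one value per rat. Equal densities would give one half. Your constitutive control already addresses whether the capsid can reach striosomal cells.

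I'd write "putative motor cortical recipients," reserving confirmed connections for optogenetic recordings. Experience with transsynaptic AAV1 is mixed from lab to lab, so do check that the preference appears in each rat.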